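Nuclear magnetic resonance is meant to tell whether a protein is folded. I read that a folded protein can look unfolded when it clumps, because signals from its rigid core vanish. Dilution with mild detergent can bring them back.

Gel films carrying a poorly soluble drug can similarly release less when loaded with more, probably because the drug precipitates inside. In both, crowded material underperforms.

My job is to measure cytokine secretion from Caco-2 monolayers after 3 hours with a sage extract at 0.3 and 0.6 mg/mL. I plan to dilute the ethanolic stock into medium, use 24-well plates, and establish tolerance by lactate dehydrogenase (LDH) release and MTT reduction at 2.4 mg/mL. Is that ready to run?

I would be judging sparingly soluble material at its most crowded, where less of it may be free to act. My top dose corresponds to the overloaded film, and membrane damage to the drug released. I could underestimate damage and mistake leakage for secretion. Detergent, the protein remedy, would itself injure my cells.

So it isn't ready. Ethanolic extracts can look harmless at high doses, possibly through precipitation, yet damage membranes at doses four to eight times lower while short-term MTT stays healthy. I'll run twofold steps from 2.4 to about 0.04 mg/mL at constant ethanol, with vehicle and full-lysis controls. I'll check precipitation by reading cell-free absorbance before and after a brief spin, and accept only doses below the first that exceeds 10% LDH release.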